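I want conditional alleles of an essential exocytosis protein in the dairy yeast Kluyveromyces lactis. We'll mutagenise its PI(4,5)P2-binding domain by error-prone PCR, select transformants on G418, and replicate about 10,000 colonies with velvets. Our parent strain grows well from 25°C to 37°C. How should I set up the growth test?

Your protein depends on a partner whose abundance may change with the test condition. If the partner becomes more plentiful as conditions worsen, a mutant can fail under moderate stress and recover under severe stress. Should heat raise PI(4,5)P2 in your yeast, a lone 37°C plate could pass the very colonies you want.

In baker's yeast, some lipid-pocket mutants of the scaffold Boi1 fail at 35°C and grow at 37°C, perhaps for this reason. Hotter isn't always stricter, although whether your protein behaves this way needs testing.

Replicate the primary plates to 25, 35 and 37°C, treating 35°C as a first guess. Keep colonies that grow cool and fail at either warm temperature. Retest them beside the parent, adding 30°C and verifying the incubators. Repeat any recovery at the top, and assign each allele its own restrictive temperature from its weakest growth.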